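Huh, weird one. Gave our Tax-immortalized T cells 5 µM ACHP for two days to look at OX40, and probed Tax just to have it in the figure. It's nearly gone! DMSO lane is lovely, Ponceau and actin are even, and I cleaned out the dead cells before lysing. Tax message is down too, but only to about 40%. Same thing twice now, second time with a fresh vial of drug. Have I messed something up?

Probably not. With even loading, dead cells removed and a repeat with fresh drug, this looks real. NF-κB activity can help stabilize Tax in T cells, so ACHP can deplete the protein more than its message. That may not hold in every line, and your lower message could contribute, so check it.

Follow Tax protein and RNA at 0, 6, 12, 24 and 48 hours, lysing directly in hot SDS buffer to exclude a move into the pellet. If protein falls first, compare cycloheximide chases with and without ACHP. Try an unrelated IKK inhibitor, such as BMS-345541, or the IκBα super-repressor, which should also lower Tax if the effect is on target.

With any of these, an OX40 decrease could reflect Tax loss, reduced NF-κB signaling or both, even if they all agree. Report it that way, keep the Tax blot in the figure, and measure nascent OX40 RNA early, before Tax declines.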